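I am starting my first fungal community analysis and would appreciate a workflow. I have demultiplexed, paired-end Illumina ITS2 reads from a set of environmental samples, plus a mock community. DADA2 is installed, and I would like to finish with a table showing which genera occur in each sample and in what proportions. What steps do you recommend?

The most important addition to the usual workflow is cutting each read where its own quality gives out. Some fungi produce reads that turn unreliable midway. Left whole, these fail filtering or merging, so an abundant genus can appear absent while the rest look inflated. A looser error limit will not repair the overlap.

1. Strip primers and read-through, and view forward and reverse quality for each sample.
2. Run paired-end Trimmomatic with SLIDINGWINDOW:5:20 on everything, since rare affected fungi may not show in the plots. Retain complete pairs.
3. Use filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, then learn errors, denoise and merge.
4. Divide merged counts by raw counts, and investigate samples that fall unusually low.
5. Rerun without step 2, and compare genus counts, proportions and the mock. Nobody yet knows how widespread the problem is, so this check matters.

Mates must together span the amplicon plus 12 bases. If your longer amplicons drop out, soften the trimming, concatenate the pairs or use only forward reads.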